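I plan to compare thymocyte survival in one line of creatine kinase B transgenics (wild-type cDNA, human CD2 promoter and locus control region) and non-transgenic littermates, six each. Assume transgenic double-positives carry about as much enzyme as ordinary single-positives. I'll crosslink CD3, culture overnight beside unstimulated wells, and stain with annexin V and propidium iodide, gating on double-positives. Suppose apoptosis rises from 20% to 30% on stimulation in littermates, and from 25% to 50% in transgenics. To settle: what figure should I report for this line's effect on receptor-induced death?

Only one line is used, so its insertion site could contribute. However, the CD2 locus control region makes expression largely independent of position, the enzyme level is physiological, and a disrupted gene that happens to govern thymocyte death is unlikely. The figure also describes this line, so the littermate comparison serves.

Stimulation adds 10 percentage points of apoptosis in littermates and 25 in transgenics. Correcting for the different backgrounds gives (30 − 20)/80 = 12.5% and (50 − 25)/75 = 33.3%. Report receptor-induced death of about 33% versus 12.5%, a roughly 2.7-fold increase, with a confidence interval calculated from the six individual mice per group.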